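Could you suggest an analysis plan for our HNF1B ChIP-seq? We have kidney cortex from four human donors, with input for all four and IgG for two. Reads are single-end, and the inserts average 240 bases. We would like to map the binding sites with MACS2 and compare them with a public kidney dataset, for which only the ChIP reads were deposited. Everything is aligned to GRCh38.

First find out what your controls do to the calls. People expect input to shorten a peak list, but it can make one several times longer. The likely reason is that MACS2 stops using the ChIP's surrounding 10 kb for local background and consults the control, which may be too sparse or uneven to represent it. Your donors could then appear to have thousands of sites missing from the public data.

Here is the order I would work in.

1. Use `--nomodel --extsize 240` throughout, since a poor automatic fragment estimate can also inflate counts.
2. For each donor, call at `-q 0.05 -g 2.7e9` with input, with IgG where you have it, and with no `-c`. Strip blacklisted regions from all outputs.
3. Tabulate totals and overlaps, flagging any control that raises the total severalfold.
4. Rerun with `-q 0.01`, and separately with `-g 2.45e9`. Big shifts mean that many calls sit near the threshold.
5. Most importantly, assess the peaks unique to each run apart from the common ones, whose strength can conceal trouble. Plot ChIP coverage across summits and flanks, and count HNF1 motifs against random regions matched for length and GC content.
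6. Keep a control that chiefly clears artifacts or brings in distinct, motif-rich summits. If its additions are chiefly flat and motif-poor, go with the no-control calls, removing sites where the control shows the same obvious pileup.
7. Check established targets such as PKHD1 before annotating, and publish the whole table of counts.

For the public comparison, start by processing both datasets without controls, with fixed fragment length, Q ≤ 0.05 and the same genome size.

Please don't take this as a reason to stop sequencing input. The supporting evidence is slim, and disputed peaks lack experimental validation. ChIP-qPCR on a few of yours would provide a further check.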